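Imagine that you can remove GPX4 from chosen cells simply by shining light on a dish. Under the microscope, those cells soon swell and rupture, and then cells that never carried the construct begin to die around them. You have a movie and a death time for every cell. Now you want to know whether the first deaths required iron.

Your answer depends on where your chelator can go. Most people reach for deferoxamine, which often blocks slower ferroptosis caused by drugs. But it stays largely outside cells, entering gradually by endocytosis. With this sudden trigger, it can stop death from spreading while the cells you targeted die anyway. Giving it a head start of several hours does not reliably help. The likely reason is that spread needs surface iron, whereas the first deaths draw on iron within.

So use 2,2′-bipyridyl, which crosses the membrane. Apply 100 µM perhaps an hour before the light, keep it there, and compare with solvent alone. Identify your targets before their tag is destroyed, and give targets and neighbors their own death curves. If the targets are rescued, you have evidence for iron dependence.

Make sure that bipyridyl is tolerated and GPX4 still degrades. Back it up with ferrostatin-1 pretreatment, since bipyridyl captures other metals too. Finally, the evidence here is sparse and laboratories disagree, so try both chelators in your own cells.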